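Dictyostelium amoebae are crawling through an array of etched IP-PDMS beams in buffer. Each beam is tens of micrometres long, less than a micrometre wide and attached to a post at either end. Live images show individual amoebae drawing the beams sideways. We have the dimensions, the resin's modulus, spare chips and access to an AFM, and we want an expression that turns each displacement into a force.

Most people would begin with k = 192EI/L³, using modulus E, second moment of area I and length L. This assumes an untensioned beam. Wet beams can be about eight times stiffer than it predicts, and three times stiffer than finite elements without prestress predict. Shrinkage tension is a plausible but untested cause.

Measuring in air errs in the opposite direction, because immersion alone can lower stiffness about sixfold. We must therefore derive k from a measurement in liquid.

1. Use beams near the chip's edge, and mount it at 90° in buffer so that the probe pushes across the thin width, as the amoebae do.
2. Select a calibrated tipless cantilever whose stiffness k_c is within threefold of the expected wet k. At tilt θ, its effective stiffness is K = k_c/cos²θ.
3. Press slowly on rigid substrate. Only the cantilever yields, so reaching force F takes travel F/K.
4. Press at midspan. Both springs now yield, so the same force takes travel F/K + F/k.
5. Divide the rigid slope by the beam slope. Slopes vary inversely with travel, so this ratio is S = 1 + K/k. Rearranging gives k = k_c/[(S − 1)cos²θ].
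6. Repeat at the assay's temperature and over its duration. Expect little further change from warming or two days of soaking.
7. Test linearity over the amoebae's deflections, and use the measured curve if it bends. Never multiply by a large-deflection factor for untensioned beams, which exaggerates stiffening when tension dominates.
8. Measure live midspan deflection δ and calculate F = kδ. Loads nearer the posts need the higher local stiffness. Accept only beams that carry one cell and recoil when it leaves.

The ratios above come from one material, geometry and etch, so your own wet curves must decide the value.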